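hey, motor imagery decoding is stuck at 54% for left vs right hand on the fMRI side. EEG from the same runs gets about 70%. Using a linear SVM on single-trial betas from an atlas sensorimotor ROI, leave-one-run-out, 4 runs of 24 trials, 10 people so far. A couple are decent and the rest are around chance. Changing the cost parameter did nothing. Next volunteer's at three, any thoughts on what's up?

My best bet is noisy single-trial betas, since the EEG suggests people are doing the task.

1. If trials are under about eight seconds apart, re-estimate with least-squares-separate or GLMsingle, model the whole imagery period, and standardise voxels within each run.
2. The atlas ROI may dilute the signal. Try bilateral hand knob plus premotor cortex, selecting a few hundred voxels within training folds only.
3. Labels or onsets may be off. Check dummy scan offsets and whether imagery versus rest activates motor areas. If it doesn't, start here.

For three o'clock, add five minutes of real left and right finger tapping in 16-second blocks. That gives you individual ROIs and should decode easily, so failure points to the pipeline. If only imagery fails, move to longer, better-spaced trials.

If you're still stuck and using SPM, check that each person's mask covers both hand areas, since EEG cables may darken cortex enough to get it excluded.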